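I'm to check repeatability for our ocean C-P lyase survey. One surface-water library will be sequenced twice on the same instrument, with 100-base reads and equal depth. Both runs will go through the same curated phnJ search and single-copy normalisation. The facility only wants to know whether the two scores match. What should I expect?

This is a solitary marker in a wild mixture, where things other than the target can register. Streptococcal sugar probes overcount antibody-specific B cells that way, probably by binding other receptors. Likewise phnJ can score ten times higher than its required partner, probably from false matches, so a prevalence claim would need several subunits in agreement.

But could that separate my two runs? Any misleading fragments are already in the library, and both runs sample the same pool under the same rules. They'll inflate both scores alike.

I expect agreement within roughly counting error. I'll run phnJ alone, compare the difference with the Poisson uncertainty of the counts, and report it as the repeatability of the phnJ score.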